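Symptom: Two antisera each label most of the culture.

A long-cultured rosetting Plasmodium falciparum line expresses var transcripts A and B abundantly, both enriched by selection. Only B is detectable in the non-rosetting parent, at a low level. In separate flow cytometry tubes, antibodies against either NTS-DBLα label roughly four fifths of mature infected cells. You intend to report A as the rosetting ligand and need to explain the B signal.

Do not dismiss B as background. For stained fractions p and q, at least p + q − 1 of cells react with both antibodies, which here means about three fifths. Either the antibodies cross-react or cells display both proteins. In the latter case, A could have been enriched merely by sharing cells with the adhesin, despite its absence from the parent.

Settle the assignment by testing A and B together:

1. Measure binding of each NTS-DBLα to uninfected erythrocytes by flow cytometry after an hour on ice at 100 µg/ml. Include established positive and negative domains.
2. Add each IgG to rosetting cultures at 0.1–100 µg/ml for an hour at 37°C, and count rosettes against an irrelevant IgG control.
3. Report the surface variant that binds and whose antibody disrupts. Failure in both assays indicates a passenger, whereas failed disruption alone is inconclusive.

To explain the overlap, use antibodies against each CIDR, cross-adsorption and two-color staining. Co-display has limited support and may reflect culture adaptation, so do not assume it.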